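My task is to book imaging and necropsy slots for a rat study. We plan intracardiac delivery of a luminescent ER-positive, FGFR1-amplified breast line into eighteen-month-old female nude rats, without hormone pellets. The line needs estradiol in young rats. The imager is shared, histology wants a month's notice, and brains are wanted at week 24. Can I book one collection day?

A single date assumes that nearly everyone stays well, and that expectation comes from hosts at another stage of life. Cells held back by a shortage in one setting aren't necessarily held back in another.

Aged NSG mice can support such cells in both brain and body without estradiol, even after ovariectomy, so the dependence isn't built into the line. With the cause unknown, I can't be sure that rats follow suit. If they do, systemic disease could force collections well before my booking.

I'll request a pilot in rats of the same age, alongside young ovariectomized ones, with separate head and body imaging for several months. Rising body signal, confirmed in excised organs, would settle it. Meanwhile I'll assume substantial systemic burden, set humane endpoints for it, and reserve rolling necropsy slots, fixing the final date from the aged rats' course.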